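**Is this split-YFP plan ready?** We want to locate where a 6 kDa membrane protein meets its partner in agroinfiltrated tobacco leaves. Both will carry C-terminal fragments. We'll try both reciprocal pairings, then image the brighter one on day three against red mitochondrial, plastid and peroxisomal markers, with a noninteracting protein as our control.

**Best answer:** You are letting one tagged version speak for a protein smaller than its tag. Attachments can disturb a molecule's contacts while leaving some signal. Two bacterial shell proteins, for instance, still co-purify when tagged at the same end, but weakly, for unclear reasons.

Your fragment could cover a targeting signal, so that even the brighter pairing misses an organelle. Reciprocal pairings can both glow yet show different compartments.

Expand the plan to six mixes, crossing both pairings with all three markers, plus negative and single-fluorophore controls. Repeat with the small protein tagged N-terminally. Start each strain at OD600 0.1 and titrate, since expression can also shift the pattern, and report each configuration separately.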